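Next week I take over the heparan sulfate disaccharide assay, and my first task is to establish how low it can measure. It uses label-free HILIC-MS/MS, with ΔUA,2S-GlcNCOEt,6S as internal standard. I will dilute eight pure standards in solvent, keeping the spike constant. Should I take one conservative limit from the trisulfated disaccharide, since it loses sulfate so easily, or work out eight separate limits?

The single limit might not be conservative at all. In exactly this sort of mixture, ΔUA,2S-GlcNAc,6S can become unmeasurable while the trisulfated species still gives a usable signal. The size of that gap isn't established, so I can't just apply a safety factor. Background from the spike is the likeliest explanation, though carry-over or contamination could be responsible, and our lot might behave differently.

Before anything concentrated touches the column, I'll queue solvent, the working spike by itself, and 0.025 pmol of each disaccharide with and without spike, three times each. Then I'll read all eight channels.

If the spike-only vial gives analyte signal and solvent doesn't, I'll try reducing the spike while watching precision, or changing the lot or transitions. If both give it, I'll hunt for carry-over or contamination. With clean blanks, a drop on spiking would suggest suppression, and weakness without the spike would send me to fragility, adducts, adsorption or ionisation.

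I'm choosing eight separate limits, using replicate spiked blanks wherever background remains.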